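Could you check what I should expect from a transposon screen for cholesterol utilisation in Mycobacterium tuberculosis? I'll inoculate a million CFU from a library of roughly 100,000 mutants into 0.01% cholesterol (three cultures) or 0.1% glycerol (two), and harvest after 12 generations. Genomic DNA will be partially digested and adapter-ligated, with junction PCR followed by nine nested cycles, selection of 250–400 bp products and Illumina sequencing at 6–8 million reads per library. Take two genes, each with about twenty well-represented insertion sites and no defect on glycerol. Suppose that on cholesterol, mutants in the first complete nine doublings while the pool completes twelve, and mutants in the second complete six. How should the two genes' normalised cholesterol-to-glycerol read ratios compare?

I'm counting transposon junctions, so the signal follows each mutant's share of the genomes at harvest. Falling three doublings behind leaves the first gene at 1/8 of its expected share, and falling six behind leaves the second at 1/64. With no cholesterol defect, both ratios would sit near one.

Could library preparation distort that? Digestion, ligation, PCR and size selection favour some junctions over others, but I'm comparing the same junction between conditions, so those preferences largely cancel. The remaining variation is averaged over twenty sites. To erase the difference, amplification would have to favour the second gene's junctions eightfold specifically in the cholesterol samples, which is implausible with matched preparations.

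Could a floor hide the stronger defect? At roughly 70 reads per mutant, twenty sites should give at least about 1,400 reads per gene on glycerol. That becomes about 175 and 22 on cholesterol, which is noisy per site but measurable per gene. DNA from the inoculum is no separate obstacle, because those genomes are already counted in the doublings. The inoculum also supplies roughly 200 or more founders per gene, so chance sampling is small beside an eightfold effect.

I would expect normalised ratios of about 0.125 for the first gene and 0.016 for the second, or log2 values of −3 and −6. The second should be roughly eightfold lower, with a less precise estimate. I would sum reads across each gene before taking ratios, since some individual sites will read zero.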